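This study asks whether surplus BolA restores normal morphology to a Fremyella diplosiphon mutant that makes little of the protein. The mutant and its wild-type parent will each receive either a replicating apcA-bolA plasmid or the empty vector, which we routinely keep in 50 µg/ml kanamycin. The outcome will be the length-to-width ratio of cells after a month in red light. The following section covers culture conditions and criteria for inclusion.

Kanamycin will be set separately for each host before imaging. Heavy selection probably enriches cells with many plasmid copies, raising BolA until they burst. We therefore expect sustainable doses around a tenth of our routine one.

The wild-type overexpressor will start at 3.5 µg/ml, with a reserve at 2 µg/ml. Both hosts will also enter a twofold series from 50 down to about 1.6 µg/ml, alongside plasmid-free cells. The mutant may tolerate somewhat more, but its first flask could grow at roughly four times the dose it can sustain.

A dose qualifies only if the plasmid is retained and growth continues through several subcultures without lysis. At every transfer we will centrifuge an aliquot and score blue or pink supernatant as failure. Where plasmid-free cells survive the qualifying dose, we will use early passages and verify the plasmid frequently, leaving the dose low.

Inclusion also requires an immunoblot showing more BolA than in the dose-matched vector control. These expectations rest on limited culture observations, so our own series will decide.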